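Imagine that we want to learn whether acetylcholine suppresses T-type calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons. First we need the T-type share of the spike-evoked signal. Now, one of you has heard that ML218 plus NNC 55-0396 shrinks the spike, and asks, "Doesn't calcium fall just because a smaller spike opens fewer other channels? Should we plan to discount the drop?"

That might contribute, but it has not been shown, and the drop could be mostly true T-type entry. So don't apply a discount. What we know is that this mixture lowers both spike and calcium here, while N-type block widens the spike and raises calcium. Either change undermines subtraction. Other labs' preparations don't all agree, so measure local spike height and width around each blocker or vehicle application, with and without acetylcholine. Unless the block is selective and the spike holds steady, we will ask only whether acetylcholine changes the drug-sensitive fraction.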